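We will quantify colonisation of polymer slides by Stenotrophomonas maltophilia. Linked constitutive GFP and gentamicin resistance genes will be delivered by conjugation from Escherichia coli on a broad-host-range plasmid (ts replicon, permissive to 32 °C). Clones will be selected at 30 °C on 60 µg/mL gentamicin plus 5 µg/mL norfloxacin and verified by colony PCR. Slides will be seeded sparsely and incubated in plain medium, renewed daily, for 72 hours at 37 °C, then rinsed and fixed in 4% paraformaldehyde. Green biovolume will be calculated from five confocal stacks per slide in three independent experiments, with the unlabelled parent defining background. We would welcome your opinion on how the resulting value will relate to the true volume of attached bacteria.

Fluorescent biovolume works on strains in which essentially every cell inherits the label, usually through a chromosomal insertion or a stably maintained plasmid. Your strain should meet that requirement at 30 °C on gentamicin, when you verify it, but the slides are incubated at 37 °C, well above the replicon's limit and without selection. Nothing you describe integrates the genes, and a positive colony PCR is equally consistent with free plasmid.

After the shift, the plasmid will largely stop replicating while the bacteria keep dividing. Its copies will be shared out until most daughters have none, and their inherited GFP will then halve with each division. Loss would be minor if there were only a few divisions, but sparse seeding and daily fresh medium encourage many. Ten generations, a rough and modest estimate, dilute the original plasmids about a thousandfold. The unlabelled parent cannot correct for this, because plasmid-free descendants will look just like it and be discarded as background.

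Green biovolume will therefore greatly underestimate the attached volume, possibly approaching background despite a substantial biofilm. The remaining signal will favour cells that divided least, plus any rare integrants, so no fixed correction factor will rescue it.

I would use a stable chromosomal label, such as mini-Tn7 downstream of glmS, or stain the fixed slides with a general nucleic acid dye and measure that volume. Growing at 30 °C with gentamicin would help retention but changes your conditions. Adding gentamicin at 37 °C would not restore plasmid replication and would inhibit the colonisation you want to measure.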